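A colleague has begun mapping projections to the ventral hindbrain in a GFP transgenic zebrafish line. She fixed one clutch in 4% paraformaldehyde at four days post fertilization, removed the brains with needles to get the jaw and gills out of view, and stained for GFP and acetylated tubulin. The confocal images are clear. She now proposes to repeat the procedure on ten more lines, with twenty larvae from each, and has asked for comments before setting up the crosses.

Her preparation is sound, but it scales poorly. Two hundred brains at roughly five minutes apiece would cost about seventeen hours of needlework. I recommend fixing the new clutches in trichloroacetic acid (TCA) and loosening them with collagenase, so that all the brains from a line are released together.

The essential change is the fixative. Unlike paraformaldehyde, TCA does not cross-link proteins, and this probably leaves connective tissue more open to digestion. Any leftovers from her first clutch would therefore be unsuitable for testing the method.

She should anesthetize fresh larvae and leave them overnight at 4°C in 2% TCA made up in PBST (PBS plus 1% Triton X-100). After several PBST washes, they go on a rocker in 1 mg/mL collagenase in PBS for 10–20 minutes under close observation. Once the bodies begin to give way, and no later than 20 minutes, she should wash repeatedly in PBST. Gentle swirling in a Petri dish of PBST then separates the eyes and frees the brains, often with the spinal cord attached.

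The collected brains need no methanol or proteinase K. She should block them for one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin, apply both primaries at a starting dilution of 1:1,000, wash, and apply secondaries at 1:500. Each antibody incubation runs overnight at 4°C. After rinsing, she can mount in PBS in a well of layered electrical tape and slide the coverslip to turn each brain ventral side up.

Support for this method is qualitative, and the ideal enzyme type and temperature are unknown. She should first compare 10, 15 and 20 minutes at room temperature, scoring the fraction of larvae that yield whole brains and cutting the time if they break. Her existing images offer a reference for whether tracts remain continuous and the necessary structures stay attached.

She should retain her original procedure for native fluorescence, bright-field anatomy, or any antibody that performs poorly beside a paraformaldehyde control.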